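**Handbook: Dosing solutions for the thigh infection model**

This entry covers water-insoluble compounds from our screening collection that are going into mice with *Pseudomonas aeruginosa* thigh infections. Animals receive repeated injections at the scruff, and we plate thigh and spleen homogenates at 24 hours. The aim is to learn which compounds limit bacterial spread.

1. Choose the vehicle for biological inactivity before solubility, starting with 10–20% w/v aqueous cyclodextrin. The familiar 40% PEG400 inhibits *Pseudomonas*, and with 5% DMSO it can lower organ counts and inflammation even when injected elsewhere.
2. Pilot your vehicle against equal-volume saline in infected mice on the intended schedule, because the animal evidence is limited and substitutes may also be active.
3. Proceed only if the shift is small beside the expected drug effect, and retain both controls. A matched control cannot recover a benefit that the vehicle has hidden.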